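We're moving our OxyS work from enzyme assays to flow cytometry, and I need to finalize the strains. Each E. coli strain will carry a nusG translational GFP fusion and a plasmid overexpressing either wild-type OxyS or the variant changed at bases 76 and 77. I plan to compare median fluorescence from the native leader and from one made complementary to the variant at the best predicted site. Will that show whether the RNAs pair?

Add a reporter compensated at both −15/−16 and −31/−32 relative to the nusG start codon, and include each single-site version alongside it. That is only two more reporters than you planned.

The OxyS bases you are changing match both places. With only the best site compensated, the variant does not repress and wild-type OxyS keeps a little activity. Changing only the other site also leaves wild-type repression. Changing both switches specificity to the variant, probably because OxyS pairs at each. The requirement comes from the RNAs, so a cytometer won't remove it, and your present design would appear to argue against a direct interaction.

Combine each of the four reporters with empty vector, wild-type OxyS and the variant. Use identical gates, and subtract autofluorescence from the medians. Divide each reporter's empty-vector median by its median with OxyS, since the leader edits can change basal brightness.

The double reporter's response won't prove that both sites are bound. When it responds only to the variant, and the native reporter only to wild-type, report direct pairing.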